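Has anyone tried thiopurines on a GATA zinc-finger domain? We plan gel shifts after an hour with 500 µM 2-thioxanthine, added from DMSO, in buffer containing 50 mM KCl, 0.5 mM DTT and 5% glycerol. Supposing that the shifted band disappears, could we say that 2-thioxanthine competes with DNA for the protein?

Your readout shows only how much working protein remains after a long incubation. Gradual chemical damage lowers that just as competition does, and a protective buffer ingredient may only delay it.

Your domain needs zinc-bound cysteines, and your DTT merely equals the compound in concentration. In the glycosylase Fpg, such cysteines are oxidised by a disulfide that arises in DMSO stocks of 2-thioxanthine, while the pure thione is inactive at 400 µM. I can only suspect the same for GATA, but you might be calling a ruined finger an occupied one.

An effect that survives equimolar thiol can still be oxidation. Screen the stock for disulfide by LC-MS, and try fresh reduced compound without DMSO. Then watch zinc release at 500 nm for an hour, with 5 µM protein, 100 µM PAR indicator and no EDTA. Compare rates with no reductant, your DTT and 2.5 mM TCEP, running each without compound too. Progressive release that TCEP suppresses would point to oxidation, which you should confirm by non-reducing mass spectrometry.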